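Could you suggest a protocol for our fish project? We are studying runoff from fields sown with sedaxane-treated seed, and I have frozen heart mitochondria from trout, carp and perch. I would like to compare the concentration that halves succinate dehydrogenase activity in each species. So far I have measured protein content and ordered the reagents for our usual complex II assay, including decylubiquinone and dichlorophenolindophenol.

Leave the decylubiquinone out, because it competes with sedaxane and can inflate each fish's IC50 by a different factor. Measure succinate:cytochrome c reductase, which needs only native quinone. Dilute the preparations to similar uninhibited succinate dehydrogenase activity, even if protein then differs. Preincubate with 10 mM succinate and then sedaxane, with cyanide and rotenone present. Add 40 µM oxidized cytochrome c and follow the malonate-sensitive rise at 550 nm. Check complex III in each species by titrating again on 20 mM glycerol-3-phosphate, still without quinone. A much higher IC50 there points to succinate dehydrogenase.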